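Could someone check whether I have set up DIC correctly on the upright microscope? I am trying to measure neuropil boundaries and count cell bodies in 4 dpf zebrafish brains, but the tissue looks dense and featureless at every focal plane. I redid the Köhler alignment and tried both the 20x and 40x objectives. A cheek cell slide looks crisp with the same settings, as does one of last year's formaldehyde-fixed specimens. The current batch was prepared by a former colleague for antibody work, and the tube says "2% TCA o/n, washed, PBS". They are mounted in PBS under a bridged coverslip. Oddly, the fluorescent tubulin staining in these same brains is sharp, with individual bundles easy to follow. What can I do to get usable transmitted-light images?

Your DIC is fine, as the two control slides show. The likely culprit is TCA, which fixes by precipitating protein and leaves tissue opaque and strongly scattering, even when antibody staining is excellent. Washing won't reverse that.

Try taking one brain through 25%, 50% and 80% glycerol, about 30 minutes each, then reset Köhler with the condenser aperture well open. This reduces scatter, though cellular detail may not return. If it doesn't, fix new larvae in 4% formaldehyde overnight at 4°C, or image live ones in agarose.

For the existing batch, I'd add DAPI at 1 µg/ml overnight and count nuclei by confocal, outlining neuropil as the nucleus-poor, tubulin-rich regions. Test one first, since acid fixation can weaken DNA staining. Don't pool measurements across fixatives, because shrinkage differs.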